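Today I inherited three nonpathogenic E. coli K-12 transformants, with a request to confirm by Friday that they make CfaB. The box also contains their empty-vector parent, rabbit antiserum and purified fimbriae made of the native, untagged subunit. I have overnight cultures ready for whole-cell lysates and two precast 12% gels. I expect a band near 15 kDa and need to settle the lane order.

CfaB can run higher in lysate than when purified, so matching against fimbriae alone could make me reject good transformants. My first gel needs fimbriae mixed into parent lysate before sample buffer, at roughly the expected test intensity.

I will load pure fimbriae, spiked parent, the transformants and plain parent, matching growth and cell equivalents. I will accept bands level with the spiked reference and missing from plain parent. The shift is known from only one laboratory's system, so my second gel will repeat the comparison to gauge my tolerance.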